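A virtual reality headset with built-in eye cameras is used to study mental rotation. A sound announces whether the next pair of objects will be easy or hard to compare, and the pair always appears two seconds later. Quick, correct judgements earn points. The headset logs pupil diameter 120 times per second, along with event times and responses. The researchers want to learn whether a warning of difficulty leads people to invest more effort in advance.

Begin with how the trace arises. Let t be time in seconds, with the objects appearing at zero. When onset is predictable, people seem to delay effort until it is needed. The pupil follows with a lag, beginning its final climb at time s. Approximate that climb as

p(t) = c + b(t − s) + noise,

where c is the starting level and b is the dilation rate, which we take to increase with preparation.

Now consider mean size between s and zero, minus a pre-cue baseline B. It equals (c − B) + b(−s)/2. With s = −0.7, this is (c − B) + 0.35b. Only about a third of a second's growth enters the measure, while c − B carries drift and the response to the sound. A real difference in b can easily be buried.

We should therefore estimate b itself. Subtracting the window's means gives

p − mean p = b(t − mean t) + noise.

The starting level has cancelled, as would any baseline. Minimising the squared errors, by setting their sum's derivative with respect to b to zero, yields

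b = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

Next, choose the samples. Read s from the cleaned trace averaged over all conditions, expecting about −0.7, and fix it before any comparison. Thinking about the objects takes roughly 0.4 seconds to affect the pupil, so continue to +0.3. If their appearance could cause a light reflex, stop at +0.2.

Calculate b for every wearer's easy and hard averages, and test the paired differences. Larger values after hard warnings suggest extra preparation, although arousal remains possible.

Finally, check the assumptions, because support for this exact window is thin. The climb should look straight, and modestly different endpoints should leave the effect's sign intact. Retain size as a secondary outcome. With variable delays, preparation may spread out and this model may fit poorly.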